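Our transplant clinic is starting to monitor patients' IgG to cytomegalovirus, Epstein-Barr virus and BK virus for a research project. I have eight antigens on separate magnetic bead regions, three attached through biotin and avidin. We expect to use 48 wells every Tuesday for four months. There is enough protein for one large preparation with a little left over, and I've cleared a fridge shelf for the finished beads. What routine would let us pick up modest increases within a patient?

A modest increase could come from that fridge shelf. Less stable antigens, particularly biotinylated ones, can read higher or lower after weeks at 4°C, and no shared scaling factor corrects both. Coupled beads generally tolerate one freeze-thaw, so use this routine.

1. Once loaded and blocked, suspend each region in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Dispense 30,000 beads per tube (48 wells × 500 × 1.25 for excess), covering every Tuesday plus checks and spares.
3. Move them immediately to −80°C in a dark box, refrigerating one per region.
4. A day later, compare thawed and refrigerated beads on triplicate serum dilutions positive for all eight antigens. Expect superimposed curves, with standard deviation between conditions generally under 10% of the mean. Save your leftover protein for small, fresh batches of anything that fails.
5. For each run, thaw and resuspend one tube per region, then combine them. Discard the remainder.
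6. Track every antigen on every plate with newly thawed control serum in its linear range, investigating shifts either way.

Use the beads within six months. That limit has no published time course behind it, so keep watching the controls.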